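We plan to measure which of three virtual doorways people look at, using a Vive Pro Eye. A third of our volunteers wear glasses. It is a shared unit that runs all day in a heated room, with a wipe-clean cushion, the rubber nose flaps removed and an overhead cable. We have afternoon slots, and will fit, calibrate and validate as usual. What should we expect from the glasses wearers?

Frames inside a close-fitting instrument raise the question of what they might push out of place, because a displaced part can block a sensor and make a person seem untrackable. On this model, glasses can fold the rubber flaps over the infrared illuminators, sometimes without spoiling the view, which probably accounts for some failed calibrations.

That requires flaps, and your unit has none. It will also be warm by the afternoon, so fog is unlikely.

Expect most glasses wearers to calibrate, with somewhat poorer accuracy and precision than the others. Reflections or frames may still defeat tracking for a few. There is no fitting step to add, so put the headset on over their glasses, calibrate and validate as you planned.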